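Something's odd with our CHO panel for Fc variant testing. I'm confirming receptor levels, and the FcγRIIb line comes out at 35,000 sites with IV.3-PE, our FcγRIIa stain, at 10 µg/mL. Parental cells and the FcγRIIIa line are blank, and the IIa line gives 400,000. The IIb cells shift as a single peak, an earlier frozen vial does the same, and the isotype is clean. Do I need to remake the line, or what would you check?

I wouldn't remake it. The likeliest explanation is IV.3 cross-reacting with FcγRIIb. The IIa and IIb ectodomains are very similar, and IV.3's preference for IIa is not absolute, so concentrations that saturate IIa can give a real signal on IIb. The blank parental and IIIa cells fit that, while the single peak and matching earlier vial argue against stray IIa cells or recent drift.

The extent of this cross-reactivity varies between labs, so I would check in this order:

1. Preblock the IIb and IIa lines with unlabelled IIb-selective 2B6, using the aglycosylated N297Q form so its Fc binds the receptors poorly. Start with 10 µg/mL for 15 minutes on ice, then add IV.3-PE without washing. The IIb signal should fall to near background with IIa unchanged. If so, keep this block in every IIa measurement on cells carrying IIb, since diluting IV.3 until IIb disappears can undercount IIa.

2. In the same run, stain separate wells with labelled 2B6, or a pan-CD32 clone such as AT10, without the block. Strong staining with 2B6, or a pan-CD32 count far above 35,000, supports a good IIb line that IV.3 binds weakly. Keep the clones separate because they can compete.

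3. Titrate IV.3-PE on the IIa, IIb and parental lines, using threefold steps from 10 down to about 0.01 µg/mL. If it saturates at the same concentration on both CD32 lines and the signal resists even more 2B6, suspect real IIa expression from a plasmid or clone mix-up at the outset. Run RT-PCR specific for FCGR2A and FCGR2B, and sequence the insert, including the cytoplasmic tail, where they clearly differ. Only a wrong construct or confirmed IIa expression would justify rederiving the line.

Binding through IV.3's own Fc is a less likely contributor given the clean isotype, provided that is mouse IgG2b at the same concentration. An IV.3 Fab would settle it if needed.

Don't record 35,000 as the IIb receptor level, since weak, unsaturated binding can greatly underestimate it. For comparing Fc variants, count both CD32 lines with the same saturating pan-CD32 PE conjugate, ideally labelled 1:1. Also avoid relying on IV.3 at 10 µg/mL as a IIa-specific blocker, because it may partly block IIb too.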